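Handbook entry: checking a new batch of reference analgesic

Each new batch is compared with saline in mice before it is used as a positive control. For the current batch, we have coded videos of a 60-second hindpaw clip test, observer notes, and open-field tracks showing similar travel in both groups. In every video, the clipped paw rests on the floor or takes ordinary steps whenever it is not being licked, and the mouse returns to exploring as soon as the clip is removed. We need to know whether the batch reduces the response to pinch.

Most people would start by comparing licking between the groups, and that is the right analysis for these recordings. A drop in licking becomes misleading when a strongly responding mouse shakes its paw instead, often going on to lick long after release. Here the paw is resting or stepping between bouts, and the mice settle at once. Nothing is displacing licking, so proceed as usual.

1. Keep the treatment codes hidden until scoring is finished. Knowing the group can sway decisions about brief or partly obscured movements.
2. Confirm that the clip stayed in the standard position for the whole minute. A slipped clip delivers a weaker stimulus, so apply the same exclusion rule to both groups.
3. Mark the beginning and end of each bout of licking directed at the clipped paw. Use one rule for the pause that separates bouts, and leave out face and body grooming. Bouts are used because single licks are too rapid to count reliably.
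4. Add up licking seconds and bouts for each mouse. Use seconds as the main outcome, since bouts vary in length, and report the counts alongside.
5. Reveal the codes and plot one point per animal. The mouse is the experimental unit, and treating its bouts as independent would overstate precision.
6. Calculate the treated mean minus the saline mean, with a 95% confidence interval. Welch's method suits roughly symmetric data, while a rank-based comparison is an option if many values sit near zero.
7. File the open-field results with the comparison. Sedation can also lower licking, and the similar travel in these groups argues against it.
8. Accept the batch if the reduction meets the laboratory's preset criterion. Fixing that threshold beforehand keeps decisions consistent across batches.

With movement intact and no other pain behavior taking its place, reduced licking in these mice can be reported as analgesia.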